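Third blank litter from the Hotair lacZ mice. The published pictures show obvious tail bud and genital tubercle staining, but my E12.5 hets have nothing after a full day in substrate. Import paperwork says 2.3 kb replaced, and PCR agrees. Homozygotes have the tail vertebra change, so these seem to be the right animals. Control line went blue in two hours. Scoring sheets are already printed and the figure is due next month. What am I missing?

You have a good knockout, but almost certainly not the allele in the pictures. There are two Hotair lacZ alleles. Your 2.3 kb replacement starts in exon 1, removes nearly the whole gene and doesn't work as a reporter. The 0.43 kb replacement starts in exon 2 and stains the tail bud and genital tubercle. Both cause the vertebral change, so the phenotype can't tell them apart or show that lacZ works. The larger deletion may remove regulatory or splicing elements in the first exon or intron, though the cause is uncertain. I'd pause the staining matings and do these, in order:

- Confirm the allele. Use existing DNA to sequence from the Hotair promoter into the reporter, and ask the originating lab which version they stained. If yours starts in exon 1, longer staining, gentler fixation or fresh stock is unlikely to help.
- For the deadline, order Hotair HCR or RNAscope probes now and use wild-type E11.5 to E12.5 embryos. Probes confined to the deleted region make homozygotes your negative control. That gives you an expression figure, and your scoring sheets should still serve if you add "no specific staining" as an outcome.
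- Keep your line for phenotyping. If you need lacZ, request the exon 2 allele, though it's unlikely to be ready by next month. Pilot about five E12.5 hets beside wild-type littermates and your control line.

If you want to confirm the failure in your own colony, run RT-qPCR for lacZ and Hotair on unfixed het tail bud and genital tubercle, with forebrain as a negative. Include DNase and no-RT controls, because genomic lacZ will amplify too. Hotair without lacZ RNA means the reporter transcript is either not made or unstable. If both are present, suspect faulty splicing or poor translation.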